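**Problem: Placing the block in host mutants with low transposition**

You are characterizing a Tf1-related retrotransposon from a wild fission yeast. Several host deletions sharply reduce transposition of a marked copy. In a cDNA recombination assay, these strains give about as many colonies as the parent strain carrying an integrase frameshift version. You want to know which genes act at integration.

Integrase protein can raise cDNA recombination even when it catalyzes nothing. Your deletion strains carry an element encoding intact integrase, so a block confined to integration should preserve that contribution. The frameshift removes it and can set the bar too low. In Tf1, matching the frameshift means falling about a third short.

**Remedy:** Make several active-site substitutions, and confirm that they abolish integration while preserving integrase and cDNA levels. Assay them beside wild type, the frameshift and your deletions, counting recombinants per viable cell in liquid culture. Express everything as a fraction of wild type. The mean of the active-site mutants is your baseline, B. Set a cutoff slightly below it, guided by allele and replicate scatter, and divide each deletion's value by B to gauge its shortfall.

Below the cutoff, suspect expression, reverse transcription, nuclear import or recombination itself. Set aside any strain with Gag or integrase reduced twofold or more. Those remaining are candidates for a late step.

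**Caution:** The Tf1 baseline rests on few alleles and may not transfer, so measure your own.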